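A blue monolayer does not establish that MSCs will make cartilage

When screening mesenchymal stromal cells (MSCs) by monolayer induction, it is unsafe to treat similarly strong Alcian blue staining as evidence of similar chondrogenic capacity. Equine cord matrix and cord blood MSCs both stain positive, yet in 3D culture cord blood cells make abundant cartilage matrix and cord matrix cells make little. Judged by visual inspection alone, their monolayers are comparably blue, but the stain is intracellular in cord matrix cultures and extracellular in cord blood cultures.

Confirm capacity in 3D, which clearly separates these sources. Seed 500,000 cells in 20 µl per 5 × 2 mm type I/III collagen sponge and leave for 1 hour at 37 °C. Induce for 28 days at 21% oxygen in incomplete chondrogenic medium with 50 ng/ml BMP-2 and 10 ng/ml TGF-β1, keeping controls without growth factors. Assess safranin O staining, type II collagen protein, and Col2a1, Acan and Sox9 mRNA. Include type I collagen and alizarin red to assess fibrous matrix and mineralization. For an earlier indication, compare Col2a1 and Sox9 before induction against one shared calibrator. Both are higher in cord blood cells, though prediction for individual lines is untested.

Alcian blue at pH 1 binds sulfated glycosaminoglycans, which are made inside cells and are not unique to cartilage. Overall blueness may therefore overrate poor lines by pooling stained cells with deposited matrix. Alternatively, cell-associated blue may be a cord matrix trait unrelated to capacity, in which case location could misclassify other lines. Confirmation in 3D works either way.

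To check whether location is a useful screen, inspect coded induced and uninduced wells at 20× with phase contrast, then take similarly blue lines with different stain locations, all from one tissue source, into a small 3D trial. If only the extracellular stainers build matrix, the first screen to try is scoring location before intensity and counting only extracellular stain.

The intracellular pattern is known from one supplier's equine cord matrix cells at passages 4 to 6, induced for 21 days with BMP-2 and TGF-β1 and stained at pH 1. In 3D sections stained at pH 2.5, Alcian blue intensity does distinguish the sources. Human, marrow and adipose MSCs, other induction cocktails and comparisons within one source are untested, so treat monolayer blueness there as unconfirmed evidence.

By default, record where the stain lies, and choose cells for cartilage work on the matrix they build in 3D.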